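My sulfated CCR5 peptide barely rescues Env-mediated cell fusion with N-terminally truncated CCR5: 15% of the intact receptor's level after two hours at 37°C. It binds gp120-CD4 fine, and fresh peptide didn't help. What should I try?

My best bet is that the peptide is working, but the truncated receptor engages too slowly. Binding to gp120-CD4 is quick and only half the job. Env must then engage the receptor's extracellular loops, which appears to take hours and to need bound peptide, and at 37°C it probably inactivates first.

Give that step a head start. Add 200 µM peptide as you mix the cells, hold for two hours at about 27°C, then warm to 37°C for two hours without washing. Keep peptide present throughout, since adding it late forfeits the benefit. Use the warmest temperature that prevents fusion, about 18°C for the intact reference but too cold for the truncated receptor. Wells given a saturating gp41 inhibitor just before warming should show no fusion. Rescue can rise severalfold, though this depends on the Env, so run direct coculture alongside.

Check surface expression too, because N-terminal deletions often reduce it. Stain with a second-loop antibody, such as 2D7, and check CD4 alongside. If CCR5 is low, sort high expressers or transfect more, then compare against intact receptor at a matched level. Also confirm that the deletion spares cysteine 20, which forms a structural disulfide.

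Next comes dose, as fusion can need far more peptide than binding does. Try 25, 50, 100, 200 and 400 µM, check the pH at the top doses, and use low-serum medium to limit degradation. Vary the hold length until rescue plateaus. Spinning the cells together briefly at about 200 g helps them start in step.

If rescue stays low, suspect the Env. Strains differ in how well they tolerate a detached N-terminus, so compare ADA, YU2 and JR-FL.

I'd stain the cells and try the hold on the same day. Include no peptide, unsulfated peptide and maraviroc controls, plus intact CCR5 with peptide, because these peptides can inhibit the intact receptor.

Should nothing improve, try a shorter deletion or an Env with a truncated cytoplasmic tail, which often fuses faster. A reproducible 15% that requires sulfation and is blocked by maraviroc is still a usable result. Report any gain from the hold as capacity for rescue rather than efficiency at 37°C.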